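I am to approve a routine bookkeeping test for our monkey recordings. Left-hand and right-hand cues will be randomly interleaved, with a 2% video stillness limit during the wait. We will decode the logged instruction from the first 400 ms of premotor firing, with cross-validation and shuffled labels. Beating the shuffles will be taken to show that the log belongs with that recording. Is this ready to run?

Electrode drift is the obvious worry, but random interleaving keeps it from tracking the instruction.

What catches my eye is that stillness is defined by a cutoff. Behaviour below a cutoff can differ between conditions and leave its own mark on a recording. A slight twitch of the cued hand may produce early tuning, which would mislead anyone calling it a selection signal. For that claim I would need to decode each animal's residual motion first.

Our claim, though, is only that two files describe the same trials. A twitch would follow the cue actually shown, so any firing it caused would agree with the correct log and have no systematic relation to another session's random sequence. It may well raise the accuracy, but it can't make the wrong log fit. Success means the same thing whether the neurons reflect seeing, planning or moving. I'll approve the test as written and run it on each session.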